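A slice of mouse hippocampus can stain almost normally for a receptor's RNA after a conditional deletion. Record from its neurons individually, though, and many may lack the receptor's currents. The stain is nonlinear, and positive cells probably cover for negative ones.

Now consider a bacterial sensor kinase. Mutate an important residue, and its reporter gene may respond as usual, because the leftover activity is enough. You find the injury by measuring the purified enzyme's rate. Neither convenient signal falls in proportion to the damage.

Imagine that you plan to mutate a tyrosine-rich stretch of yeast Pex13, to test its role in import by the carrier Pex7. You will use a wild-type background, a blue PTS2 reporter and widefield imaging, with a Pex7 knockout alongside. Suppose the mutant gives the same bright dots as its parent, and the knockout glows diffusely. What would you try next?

Notice that you are again watching a distant consequence, and those often level off long before the activity behind them. Your dots are the stain, and spare Pex7 supplies the leftover activity. The knockout proves only that some carrier is needed, so stopping now could discard a real participant.

Your next move is to take away the surplus. Repress Pex7 translation about tenfold with a tetracycline riboswitch, confirm equal levels in both strains, check that the parent still imports, and image again. Then borrow the direct approach of our two examples. At native expression, pellet the organelles and blot for Pex7, because the carrier may be trapped even while its cargo arrives.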